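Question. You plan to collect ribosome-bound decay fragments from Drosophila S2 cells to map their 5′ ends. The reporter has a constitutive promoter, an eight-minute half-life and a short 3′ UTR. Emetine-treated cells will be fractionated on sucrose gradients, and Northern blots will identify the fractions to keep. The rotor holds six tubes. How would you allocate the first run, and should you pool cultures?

Model answer. The material wanted is a passing intermediate, sampled while its precursor is still being made. Under constant supply, each molecule that begins to break down is replaced by an intact one, so short-lived intermediates remain a small minority.

Here transcription keeps full-length reporter dominant, and fractions containing fragments could be discarded as having none. Pooling increases both species together and leaves the ratio unchanged.

The first run should instead establish a brief transcription shutoff, lasting about one half-life before the ribosomes are frozen. Existing transcripts then enter decay without replacement, at a cost of about half the full-length signal. Give two cultures actinomycin D at 5 µg/mL twenty minutes before harvest, and add emetine to 100 µg/mL ten minutes later, without washing. Give two a shorter interval between the drugs, and two emetine alone. Probe the 5′ and 3′ parts of the coding region separately, looking for shortened polysomal species that only the 3′ probe detects. Choose the best ratio of fragments to full-length mRNA with adequate signal, and pool under that condition if mapping requires more RNA.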